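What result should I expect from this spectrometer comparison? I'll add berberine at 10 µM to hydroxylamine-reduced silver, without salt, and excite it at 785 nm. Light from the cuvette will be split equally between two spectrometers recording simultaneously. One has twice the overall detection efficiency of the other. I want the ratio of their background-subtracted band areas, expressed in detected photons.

**Best answer:** Many would worry about the colloid ageing between readings, but yours are taken at the same moment.

A generous dose of something that drives assembly is more interesting, because stronger driving can give a poorer product. Berberine does this when it aggregates silver unassisted. The signal peaks near 1 µM, and at your concentration it sits on a plateau several times lower, though still measurable.

To distort a comparison, though, that loss must affect one side more than the other. Both your instruments see the same aggregates, so whatever weakens the light for one weakens it equally for the other, and the factor cancels. Expect a ratio of about two. Keep the 10 µM mixture, integrate the same band, such as 1242–1308 cm⁻¹, in both spectra, and divide one area by the other.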